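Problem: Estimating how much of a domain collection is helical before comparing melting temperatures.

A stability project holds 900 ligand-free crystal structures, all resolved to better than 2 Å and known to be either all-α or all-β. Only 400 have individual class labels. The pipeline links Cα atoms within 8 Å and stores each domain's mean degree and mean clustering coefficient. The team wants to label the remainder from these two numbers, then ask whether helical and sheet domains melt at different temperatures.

Settle the contact distance before assigning any labels. At 8 Å, both helices and sheets are full of triangles, so the classes overlap heavily. The resulting wrong labels would mix your two groups and could hide a real difference in melting temperature. You can keep both descriptors, because they separate the classes near 5.5 Å, probably because helical turns still close triangles there while sheets close few.

1. Divide the 400 labelled domains into training and test sets, keeping each family together.
2. Rebuild the networks from 5.0 to 8.5 Å, using 0.1 Å steps up to 6.0 Å and coarser steps beyond. Retain links between chain neighbours. Fine steps matter because by 5.0 Å little but the backbone remains and the separation collapses.
3. Calculate mean degree as k = 2E/N for E links and N residues. Calculate C by averaging 2t/[d(d−1)] over residues, where d is the residue's degree and t counts links among its neighbours. Use zero when d is below 2.
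4. Fit a logistic regression on k and C at every distance, and select the distance using training data only.
5. Measure test accuracy for each class, and record the width of the range that works.
6. Label the other 500 domains and compare melting temperatures. Repeat the comparison with the 400 known labels alone as a check.

If the range is uncomfortably tight, use complete heavy-atom coordinates and link only consecutive residues, hydrogen-bond donors and acceptors within 3.8 Å, side-chain carbons of hydrophobic pairs within 5.0 Å, side-chain N and O atoms of oppositely charged pairs within 6.0 Å, and disulfide sulfurs within 2.2 Å. This version depends less on the exact distances.

Keep mixed α/β and α+β domains out of later additions, since they overlap both groups.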